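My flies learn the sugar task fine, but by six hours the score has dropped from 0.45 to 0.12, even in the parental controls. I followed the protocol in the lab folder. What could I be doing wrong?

My best bet is that your flies aren't hungry at the test. Do they go back on food after training? Fed flies stop expressing sugar memory even when they still have it, and protocols often leave that step vague. Starve them for 18 to 22 hours beforehand, then hold them on 1% agar or damp filter paper until testing. A starting score of 0.45 says your training works, and much of that should survive six hours.

If they already stay off food, look at the rest of the wait. Traces of training odour or sugar in reused vials can weaken the memory, while heat, drying out and rough handling all lower performance. Use fresh vials and plugs, skip anaesthesia, and keep them somewhere quiet at about 25°C and 60 to 70% humidity, away from the odorants. If they look sluggish or are dying by the test, check their water and shorten the starvation.

Next, check the reward. Lasting memory needs a nutritious sugar, so arabinose, for example, gives good learning that soon fades. Eating too little sucrose may do the same. Give two full minutes on paper dried from saturated sucrose, and add blue food dye for a spare group to see whether most have fed.

To sort these out, train one batch of controls, test some immediately, and split the rest between your usual holding routine and fresh agar vials in a quiet, odour-free place. Collect about six reciprocal pairs each. If the agar group recovers, holding was the problem. If both stay low, test freshly trained flies alongside them, since a poor score there points to time of day or drifting odours.

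If only the delayed score remains poor, try a wild-type stock in case it's the parental background, and watch someone who gets the assay to work. They may be doing something that never made it into the folder.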